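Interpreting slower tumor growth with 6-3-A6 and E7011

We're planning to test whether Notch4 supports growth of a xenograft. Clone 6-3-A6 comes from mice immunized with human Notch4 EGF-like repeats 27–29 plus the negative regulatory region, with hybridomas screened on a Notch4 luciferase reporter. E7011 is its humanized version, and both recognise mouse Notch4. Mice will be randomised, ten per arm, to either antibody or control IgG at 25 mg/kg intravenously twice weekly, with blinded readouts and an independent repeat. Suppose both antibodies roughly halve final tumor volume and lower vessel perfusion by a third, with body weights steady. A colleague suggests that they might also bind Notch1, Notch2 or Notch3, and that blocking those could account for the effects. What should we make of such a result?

Antibodies against the negative regulatory region generally hold a Notch receptor closed, preventing its activating cleavage. They recognise a folded surface that differs considerably between family members, and Notch4 is the most divergent, sharing roughly half or fewer of its residues here with the others. Recognising mouse Notch4 is much easier, because it is a far closer relative.

For your colleague's explanation to work, the epitope would have to survive that divergence well enough for the antibody to block another receptor. The two antibodies share an epitope, so their agreement doesn't exclude this, but it is unlikely. Steady weights also argue against broad Notch blockade, which typically causes gut toxicity and weight loss, although they say less about a single receptor.

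I would read the result as good evidence that Notch4 supports growth of this xenograft. A routine Notch1–3 binding panel would document selectivity, and I would expect it to be negative. The reduced perfusion suggests a vascular contribution, which fits Notch4's endothelial expression and the antibodies' recognition of the host receptor.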